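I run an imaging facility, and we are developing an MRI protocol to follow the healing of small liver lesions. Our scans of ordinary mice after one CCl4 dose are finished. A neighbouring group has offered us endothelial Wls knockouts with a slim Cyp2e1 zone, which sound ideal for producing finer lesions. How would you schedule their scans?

Your donated mice would already lack endothelial Wnt secretion at dosing. Such animals can develop no detectable lesion despite retaining Cyp2e1, so blank scans would reveal nothing about sensitivity.

First, compare ALT/AST and necrosis with equally dosed controls in a pilot. Bleed early and on day 2, as evidence for protection is limited. Do this for any substitute strain too, since other zonation mutants sustain reduced or full injury.

To image healing without Wls, use an inducible line, start deletion after CCl4, and confirm matching initial damage before comparing scans.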